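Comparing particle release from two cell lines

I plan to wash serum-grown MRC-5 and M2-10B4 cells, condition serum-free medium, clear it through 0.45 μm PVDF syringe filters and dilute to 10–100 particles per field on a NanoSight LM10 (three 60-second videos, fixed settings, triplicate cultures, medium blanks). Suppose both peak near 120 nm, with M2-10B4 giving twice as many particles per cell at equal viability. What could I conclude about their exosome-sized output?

Nanoparticle tracking follows light scattered by individual particles, calculates their diameters from Brownian motion and estimates concentration from the number in view. Detection depends on particle size and camera settings, so it works best for relative comparisons of similarly sized populations at fixed settings, as you have here. The filter removes cell debris and large particles whose glare would obscure the small ones.

Could filtration itself create the difference? A 120 nm particle is only about a quarter of the nominal pore diameter, hydrophilic PVDF binds little protein, and gentle syringe pressure is unlikely to break vesicles that pass so easily. Some particles will stick, but both samples meet the same membrane in serum-free medium. To turn equal output into a twofold difference, the filter would have to recover MRC-5 particles only half as efficiently as M2-10B4 particles of the same size. Nothing here suggests such selectivity, and a shared fractional loss cancels in the ratio.

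With blanks subtracted and the triplicate cultures in reasonable agreement, you can conclude that M2-10B4 yields about twice as many exosome-sized particles per cell as MRC-5 over the same serum-free conditioning period, with a similar modal diameter of about 120 nm. Equal viability argues against extra cell death as the explanation. Average the three videos for each culture, then report the size distributions, particles per cell and the roughly twofold ratio, using the three cultures per line as your replicates.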